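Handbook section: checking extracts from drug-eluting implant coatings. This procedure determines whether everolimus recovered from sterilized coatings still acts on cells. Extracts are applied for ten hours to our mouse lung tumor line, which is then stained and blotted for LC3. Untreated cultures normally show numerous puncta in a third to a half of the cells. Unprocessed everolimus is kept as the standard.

1. Run the standard three times under assay conditions, and set the direction and limits from its treated-to-vehicle ratios. Where resting autophagy is high, active drug can lower LC3 by hastening clearance, so requiring an increase could fail good coatings. Evidence for this is narrow, which makes the local check essential.
2. Include chloroquine alone and with each treatment. A decrease caused by lysosomal clearance should disappear when lysosomes are blocked.
3. Accept extracts that match the standard, including that chloroquine response, and abolish phospho-S6 in viable, chloroquine-free cells. LC3 alone cannot establish mTOR inhibition.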